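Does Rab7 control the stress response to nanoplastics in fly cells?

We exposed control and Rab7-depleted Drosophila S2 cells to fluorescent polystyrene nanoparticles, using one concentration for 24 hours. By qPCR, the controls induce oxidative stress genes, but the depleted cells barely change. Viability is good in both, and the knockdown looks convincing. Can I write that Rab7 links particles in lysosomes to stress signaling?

Best answer: Data like yours arise in two stages. Cells first accumulate particles, and then they react to what they hold. Losing a trafficking regulator can affect either stage, so a flat qPCR result may just mean that few particles arrived. TFEB/TFE3 knockout fibroblasts, for example, can accumulate less from the medium even when fed. That evidence is limited and labs disagree, so test for a deficit in your S2 cells.

1. Expose both cultures to several concentrations for several durations, with matched vehicle. Extend the range upward for depleted cells.
2. Wash thoroughly and quantify particle fluorescence. Load is treated signal minus vehicle signal, each per milligram of protein. Include early samples, since later ones also reflect retention. Use microscopy to confirm that particles reach lysosomes, which is especially relevant without Rab7.
3. Alongside, give a short pulse of dextran bearing a spectrally separate, pH-insensitive dye. Use shared settings that leave controls unsaturated, and check that depleted cells exceed background.
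4. Pick concentrations that put the same load into both cultures, ideally at several levels. This step matters most. Change concentration before duration, because transcription also depends on time. Check vehicle toxicity at each dose, and keep your original equal-dose arm.
5. Repeat the qPCR while remeasuring load. Within the overlapping range, fit response = knockdown + load + knockdown × load. One shared curve points to delivery, whereas separate curves support a role after uptake.
6. If the loads never overlap, call the signaling question unresolved. Try another delivery route, or load the cells before acutely removing Rab7.
7. Seek independent evidence that the proposed pathway is activated in controls. Rescue alone cannot settle this, since restoring Rab7 might simply restore entry.

If loads already agree at your original concentration, you can keep your equal-dose design.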